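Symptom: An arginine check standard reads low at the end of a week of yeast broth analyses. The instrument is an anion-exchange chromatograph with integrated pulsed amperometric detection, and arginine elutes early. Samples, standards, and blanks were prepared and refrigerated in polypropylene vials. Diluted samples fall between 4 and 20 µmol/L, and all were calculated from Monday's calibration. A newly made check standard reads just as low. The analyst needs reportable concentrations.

Likely cause: The working electrode has aged, which lowers its response within days. A fresh standard that also reads low points toward the detector.

Containers become a concern in this assay when they are unwashed glass. Such vials give a peak that merges with barely retained arginine and grows during storage, so dilute samples read high even against fresh standards. These solutions were held in polypropylene, so that source is absent. Ordinary recalibration is the right response, and no vial correction is needed.

Remedy:

1. Prepare fresh standards in the same polypropylene vials, covering your verified range, for example 1.5–30 µmol/L.
2. Inject the routine water blank. A slight, stable dip at arginine's position can occur with polypropylene and does not indicate a fault.
3. Run the standards and fit a new curve, using a quadratic if that is your verified model.
4. Inject a separately prepared check standard. If it still misses your acceptance limits, check the stock solution and service the electrode according to the manufacturer's instructions.
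5. Reinject every sample measured since the last passing check. Read each from the new curve and multiply by its dilution factor. Do not apply today's curve to earlier injections, because the response was different then.
6. Repeat standards at regular intervals through the sequence so that further drift is caught promptly.
7. If this medium has not been validated, run it uninoculated, both alone and spiked at three levels. Calculate recovery as 100 × (spiked result − unspiked result)/concentration added, and aim for 90–110%.
8. Confirm any peak in the uninoculated medium by an independent separation. It may be real arginine or an interferent, and it should not be subtracted as a constant because cells may consume it.

Report the new concentrations once the checks pass.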